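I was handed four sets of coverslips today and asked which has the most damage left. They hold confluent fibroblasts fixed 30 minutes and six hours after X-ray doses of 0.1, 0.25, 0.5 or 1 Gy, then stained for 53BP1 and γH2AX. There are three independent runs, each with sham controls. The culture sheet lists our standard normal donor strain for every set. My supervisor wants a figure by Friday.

My first question is whether a focus means the same thing in every set. If these were different repair mutants, I could not assume so. One might lose both markers with its breaks still open, and I would need neutral comets on all of them before trusting an order. But the sheet lists a single normal strain in a single growth state. Only the dose changes, so there is no genotype difference to distort the comparison. Foci are also well suited to doses this low, where neutral comets would show little.

I will go ahead and count. I will have the slides coded, fix the detection settings, and score spots positive for both markers in intact nuclei. For each run, I will subtract the matching sham mean and order the sets by the excess at six hours. Dividing by the 30-minute excess will give the fraction of foci remaining.

The figure will show all three runs. If the lowest dose overlaps the sham, I will describe it as having no detectable excess foci.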